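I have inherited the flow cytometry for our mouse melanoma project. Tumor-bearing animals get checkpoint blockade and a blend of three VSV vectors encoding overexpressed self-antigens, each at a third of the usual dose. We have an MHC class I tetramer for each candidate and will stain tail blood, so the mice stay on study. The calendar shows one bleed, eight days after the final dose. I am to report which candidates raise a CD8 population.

Day 8 suits the T cells that recognize VSV, but I am looking for self-reactive ones. Those can increase between days 10 and 30, just when I would expect everything to be shrinking. With the dose split three ways, a true responder could still be buried in background staining at the scheduled bleed. Tetramers cannot show me an expansion that has yet to happen.

I will keep the early sample for kinetics and base my report on a second bleed about 30 days after the final dose. On both dates I need blockade-only mice and mice given blockade plus an irrelevant vector at the same total dose. Using identical gates, I will calculate tetramer-positive cells as a percentage of CD8 cells and compare with that day's vector controls. Anything borderline but climbing gets another bleed. Anything negative gets tested alone at full dose.

The delay is not established across antigens or models, so day 30 is only my starting point. Paired bleeds will show whether individual mice rise, and I will log deaths because survivors can flatter the average.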